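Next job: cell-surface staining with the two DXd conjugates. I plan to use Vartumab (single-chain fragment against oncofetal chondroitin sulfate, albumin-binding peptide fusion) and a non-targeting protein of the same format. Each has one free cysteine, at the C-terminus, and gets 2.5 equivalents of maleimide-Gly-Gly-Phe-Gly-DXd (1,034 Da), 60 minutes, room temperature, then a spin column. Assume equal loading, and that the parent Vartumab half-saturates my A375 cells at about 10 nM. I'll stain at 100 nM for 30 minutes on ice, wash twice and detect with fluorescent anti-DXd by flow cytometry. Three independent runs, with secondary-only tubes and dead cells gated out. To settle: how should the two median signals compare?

The anti-DXd antibody reports conjugate that stays on the cells after washing. With equal loading, a difference in signal therefore reflects a difference in bound protein. Both proteins carry the same albumin-binding peptide and linker-drug, so any stickiness from those parts is shared, and staining on ice keeps uptake low.

Could the hydrophobic linker-drug block or distort Vartumab's binding site? It would have to reach the binding loops or disturb the fold. Here a single 1 kDa group is attached to a protein of roughly 30 kDa, at the C-terminus, away from those loops. The coupling is mild, and maleimide leaves the intact domain disulfides alone. A large loss of affinity is unlikely.

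The staining concentration also gives plenty of margin. On a simple binding curve, 100 nM against a half-saturation point of 10 nM fills roughly 90% of sites. A threefold weakening would still fill about 75%, and even a tenfold weakening about half. None of these would bring the signal near that of a protein with no target, so conjugation should not change the comparison.

The exact fold difference will depend on antigen density and the detection reagent. Vartumab-DXd should give a clearly higher median fluorescence than the non-targeting conjugate in all three runs, with the non-targeting conjugate at or a little above the secondary-only background.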